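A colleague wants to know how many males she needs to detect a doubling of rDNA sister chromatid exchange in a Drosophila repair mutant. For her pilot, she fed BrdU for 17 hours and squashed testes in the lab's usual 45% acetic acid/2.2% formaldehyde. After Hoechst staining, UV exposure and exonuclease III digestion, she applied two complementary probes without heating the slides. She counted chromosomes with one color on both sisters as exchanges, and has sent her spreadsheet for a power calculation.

The pilot needs repeating with a milder fixative before it can supply a baseline rate. Her assay, CO-FISH, assumes that a probe finds its target only where the BrdU-containing strand has been removed. Even four or five minutes in 45% acetic acid can give hybridization without BrdU, probably because acid-induced breaks let the exonuclease digest either strand. Signal on the wrong sister can then imitate an exchange or obscure a real one, and adding males will not remove that bias.

She should fix fresh testes for 4–5 minutes in 13% acetic acid/4% formaldehyde, made from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Males of each genotype given no BrdU should go through every step alongside them. Their slides should be essentially blank. If they are not, she should lower the acid further while keeping the spreads readable.

The artifact's size has not been measured, so no correction factor can rescue the spreadsheet. Calculate the sample size from the new baseline rate and the variation among males.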